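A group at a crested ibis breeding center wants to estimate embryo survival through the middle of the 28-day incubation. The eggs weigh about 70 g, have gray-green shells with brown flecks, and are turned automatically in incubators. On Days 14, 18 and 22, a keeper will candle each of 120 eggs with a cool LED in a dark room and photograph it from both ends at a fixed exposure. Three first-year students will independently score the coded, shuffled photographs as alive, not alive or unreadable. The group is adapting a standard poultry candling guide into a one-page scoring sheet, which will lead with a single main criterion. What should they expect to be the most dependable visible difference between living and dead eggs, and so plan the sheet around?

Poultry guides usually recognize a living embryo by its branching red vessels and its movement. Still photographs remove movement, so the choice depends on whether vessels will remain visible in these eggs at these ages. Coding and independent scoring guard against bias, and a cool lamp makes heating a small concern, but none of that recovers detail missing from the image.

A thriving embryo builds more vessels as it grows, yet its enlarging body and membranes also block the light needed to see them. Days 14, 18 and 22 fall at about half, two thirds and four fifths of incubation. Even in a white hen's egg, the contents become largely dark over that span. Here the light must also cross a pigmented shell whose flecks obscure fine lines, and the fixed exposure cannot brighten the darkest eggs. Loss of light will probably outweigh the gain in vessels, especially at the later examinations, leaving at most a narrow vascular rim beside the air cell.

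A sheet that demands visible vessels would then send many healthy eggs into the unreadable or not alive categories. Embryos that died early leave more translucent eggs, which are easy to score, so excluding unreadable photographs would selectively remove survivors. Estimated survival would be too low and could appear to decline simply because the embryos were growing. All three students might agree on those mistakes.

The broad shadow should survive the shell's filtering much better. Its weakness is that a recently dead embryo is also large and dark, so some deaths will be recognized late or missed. Even an older death may leave a broad shadow, since decayed contents still block light. Scoring the extent of darkness could therefore swap an underestimate of survival for an overestimate. Is there an equally coarse feature that depends on the condition of the contents? The air cell stays bright however large the embryo grows, and its border could lose definition as the tissues beside it break down.

Optics alone cannot say how reliably that happens. It has been found experimentally that this border is usually crisp in living eggs by about Day 12 and tends to blur after death, which makes it the best-supported cue for these dates, though it is unproven as a rule on its own.

The group should first have the students score some eggs of known status blind, to learn how often they err in each direction. The main instruction should be to find the bright air space in the blunt-end photograph and judge its border. Sharp and smooth means alive, blurred or vague means not alive, and a poor image is unreadable, whether or not any vessels can be seen.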